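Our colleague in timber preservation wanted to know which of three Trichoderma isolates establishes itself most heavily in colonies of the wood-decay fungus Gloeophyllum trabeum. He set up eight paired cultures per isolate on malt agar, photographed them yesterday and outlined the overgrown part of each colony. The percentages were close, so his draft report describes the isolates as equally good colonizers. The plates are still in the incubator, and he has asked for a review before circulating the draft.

The photographs support a statement about surface spread only. An isolate can form a thicker mat over the same area, or advance along the agar underneath its host, without adding to the outlined region. The size of this error depends on the host, and the evidence is too thin to supply a correction factor. He should measure Trichoderma DNA in whole colonies before calling a tie.

1. Photograph the plates again at harvest and note sporulation. Cut vertical sections through the contact zone of a spare plate per isolate to look for buried growth.
2. From the other plates, take all mycelium within the Gloeophyllum outline, from the overlying Trichoderma down to the layer against the agar. Leave everything outside it. This deserves the most care, since a plug or shallow scrape could miss the same growth as the camera.
3. Weigh, freeze and homogenize each harvest on its own, and extract DNA from a weighed portion.
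4. Run absolute qPCR with Trichoderma-specific primers. The target must have the same copy number in all three isolates, ideally one per genome. Confirm that pure Gloeophyllum DNA gives no signal, and dilute extracts to check for inhibition.
5. Fit Cq = a + b × log10(copies) to a tenfold series of a known standard. Efficiency, 10^(−1/b) − 1, should be about 90–110%.
6. Calculate N = 10^((Cq − a)/b). Copies per colony equal N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Report this total, because Trichoderma's share of the DNA also rises when the host declines.
7. Compare log10 totals, treating each plate as one replicate. A mean difference d is a 10^d-fold change.

The revised report should acknowledge that the counts include spores and dead cells, and that heavier colonization alone demonstrates neither parasitism nor protection of timber.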